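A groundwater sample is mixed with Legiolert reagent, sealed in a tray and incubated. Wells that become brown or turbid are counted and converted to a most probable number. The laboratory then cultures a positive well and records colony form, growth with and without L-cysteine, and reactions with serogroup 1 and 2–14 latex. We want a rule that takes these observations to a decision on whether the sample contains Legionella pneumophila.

A well turns positive through growth of either L. pneumophila or a cross-reacting organism, such as Stenotrophomonas maltophilia. An observation excludes the first explanation only if L. pneumophila essentially never produces it.

Let A be growth without cysteine and B be negative latex. For true L. pneumophila, the chance of both is P(A) × P(B given A). If the failures were uncommon and independent, this product would be tiny, and rejection would be safe. However, some environmental isolates carry both traits, so P(B given A) can be high and latex adds little protection. Their slow, sparse growth persists on subculture, so repeating the plate adds little either.

It follows that typical colonies with this pattern must remain presumptive L. pneumophila. The probabilities are poorly known and may vary by region, so the pattern cannot confirm identity.

The deciding test must measure something else. Use qPCR for the mip gene on well fluid, or duplicate MALDI-MS with at least one score above 2.00, and accept identification by either. Finally, wells can hold different organisms, so reject a sample only after its other positive wells and dilutions also fail.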